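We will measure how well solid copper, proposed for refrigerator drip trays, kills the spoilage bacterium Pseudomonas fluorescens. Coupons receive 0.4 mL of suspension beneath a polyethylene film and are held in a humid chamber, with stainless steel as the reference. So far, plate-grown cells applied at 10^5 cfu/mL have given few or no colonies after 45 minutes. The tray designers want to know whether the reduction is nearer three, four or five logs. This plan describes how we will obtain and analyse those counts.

Our approach is to increase cell density while holding culture method and exposure steady. A copper-binding budget would discourage this by predicting that dense suspensions shield themselves. For E. coli in wet films on the metal, however, the fraction killed can be about the same from 10^5 to 10^9 cfu/mL. That evidence is narrow, and results elsewhere are mixed, so we will not assume that it transfers to Pseudomonas.

1. All cells will come from agar plates of the same age and be suspended in 1/500 nutrient broth. If more are needed, we will harvest more plates. This takes priority because liquid culture makes E. coli harder to kill and could do likewise here.

2. The outcome will be R = log10(steel count / copper count), with both surfaces sampled at 45 minutes.

3. Provisional yields will be calculated as density × volume × 10^(−R). A five-log reduction would leave about 40 survivors at 10^7 cfu/mL, 400 at 10^8 and 4,000 at 10^9.

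4. Those three densities will be run side by side from four independent cultures, with the entire recovery plated or filtered where necessary. We will regress R on log10 density and pool densities only if the slope's confidence interval excludes a half-log change across this range. Otherwise, R will be reported separately for each density. Zero counts will be treated as lower bounds on R. Earlier runs will not serve as comparators, since experiments can differ by roughly a log.

5. Should killing remain too extensive to measure, a time course on fresh, identically prepared coupons will identify a shorter exposure, which will be stated with the result.

6. Before the main work, a small inoculum will be held in saline, fresh full-strength nutrient broth and the same broth pre-incubated with copper. Similar survival will support using that broth for recovery.

The report will identify the organism and higher inoculum as modifications of ISO 22196.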